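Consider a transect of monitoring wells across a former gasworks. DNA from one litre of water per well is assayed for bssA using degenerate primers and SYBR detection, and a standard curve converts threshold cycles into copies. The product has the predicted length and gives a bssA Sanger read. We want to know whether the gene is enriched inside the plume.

Each count arises from fluorescence emitted by all double-stranded product. Broad primers may copy both bssA and unrelated templates, so apparent abundance is roughly A = T + U, where T and U are their respective contributions in copy equivalents. Missed variants and extraction losses lower T, while U raises A. Hence A is neither a lower nor an upper bound.

A gel cannot show that U is small, because different products can share a length. Nor can a Sanger read, in which many individually rare sequences go unseen.

We therefore need the share T/A. Deep-sequence products from high, low and uncontaminated wells, and classify the reads using a general nucleotide database and a reference tree. With f = target reads / total quality-filtered reads, it follows that T ≈ fA. Calculate this with unresolved reads included as target, then excluded.

The derivation assumes that amplification and purification preserve proportions. They do so imperfectly, making fA only a sensitivity check. Enrichment is supported when plume fA clearly exceeds fA in the site's uncontaminated wells. Otherwise, or if f is low, redesign the primers around confirmed local sequences.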